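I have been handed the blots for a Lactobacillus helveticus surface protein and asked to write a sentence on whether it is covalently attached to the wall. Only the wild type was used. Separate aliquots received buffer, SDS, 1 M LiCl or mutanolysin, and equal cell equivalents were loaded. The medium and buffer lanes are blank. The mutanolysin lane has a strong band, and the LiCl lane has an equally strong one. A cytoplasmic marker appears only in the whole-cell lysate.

Do I need another strain before I write this? I would if I were arguing for a covalent bond because the protein refused to wash off. A tightly bound or trapped protein can withstand detergent and salt and then emerge on wall digestion, so that argument needs a sortase-null strain, a sorting-motif mutant or chemical evidence.

Here, though, LiCl releases the protein, and it releases about as much as digestion does. Salt under these conditions does not break a covalent link to peptidoglycan. The blank buffer lane shows that release depends on the salt, and the absence of the cytoplasmic marker argues against lysis. The mutanolysin band is expected, because that aliquot still carried its protein when the wall was digested.

The ordinary reading therefore holds, and the wild-type blots are enough. I will send this sentence today: "The protein was extracted from intact cells with 1 M LiCl, indicating that it is non-covalently associated with the cell surface."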